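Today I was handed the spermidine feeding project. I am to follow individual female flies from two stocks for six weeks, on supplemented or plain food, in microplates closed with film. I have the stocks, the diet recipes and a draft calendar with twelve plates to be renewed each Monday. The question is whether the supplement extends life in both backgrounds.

One female won't finish her food in a week, so I see why the calendar says Mondays. But a sealed well gets wet. Droplets collect and merge, and they seem to cause accidental deaths. If one stock copes worse, I could mistake that for a background-specific response to spermidine. Roomier wells are no remedy and might cost me older flies.

So the calendar becomes Monday, Wednesday and Friday for every group. If I can't manage twelve plates, I'll run fewer.

I'll dispense about 170 µL per well into 96-well plates and seal only when the food is cool and its surface dry. A cross cut over each well lets me aspirate each female to her matching position without anesthesia.

At transfers I'll note droplets and any wet or stuck bodies. I'll also calculate deaths over flies alive each morning, grouped by plate age. Repeated rises that vanish with fresh plates would make me suspect the housing.

The support for this schedule is narrow and comes from males, so I'll keep females in ordinary vials alongside for all six weeks.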